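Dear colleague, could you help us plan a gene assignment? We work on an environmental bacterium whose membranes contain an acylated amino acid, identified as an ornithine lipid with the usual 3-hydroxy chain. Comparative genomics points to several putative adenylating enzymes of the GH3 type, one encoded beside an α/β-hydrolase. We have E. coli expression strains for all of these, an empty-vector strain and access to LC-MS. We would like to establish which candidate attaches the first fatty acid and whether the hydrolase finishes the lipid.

A product peak in an expression host arises only when an active enzyme meets enough substrate. GH3-like enzymes use free fatty acids, and an active one can leave no trace in living E. coli. Substrate scarcity is a plausible, unproven explanation, and feeding may fail because imported acids become acyl-CoA. Begin with supplemented lysates.

1. Make cell-free extracts of every strain, including empty vector, at about 1.5 mg/mL protein.
2. Give every candidate palmitate and the expected hydroxy acid in separate tubes. Palmitate is essential to this plan, because the acid suggested by the finished lipid can give a much fainter signal.
3. Dry 10 µL of 200 mM acid with 100 µL of 0.1% Triton X-100. Take it up in Tris buffer and sonicate for 20 minutes.
4. Assemble 200 µL reactions containing the dispersed acid, 100 µL extract, 50 mM Tris at pH 8, 5–10 mM ATP, 10 mM MgCl₂ and ornithine. Try 1 mM ornithine, although this level has not been validated.
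5. Hold at 30°C for 30–60 minutes. Quench with 500 µL methanol and 250 µL chloroform, complete a Bligh–Dyer extraction and combine organic phases from several replicates.
6. Calculate the product's neutral mass as fatty acid plus amino acid minus 18.011. For palmitate and ornithine, monitor [M+H]⁺ 371.327 or [M−H]⁻ 369.312. Search hydroxy acid reactions for diacylated lipid too, as host enzymes seem to add some second chain.
7. Accept peaks that are absent with empty vector and fall steeply when ATP, magnesium or fatty acid is left out. Then vary chain length and amino acid.
8. Mix the active lysate with hydrolase lysate and the hydroxy acid. If the hydrolase completes the pathway, mature lipid should dominate.
9. If feasible, confirm by deletion in your bacterium.

The recipe and the qualitative substrate preference derive from a single enzyme in crude extract, so your paired reactions may show a different preference.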